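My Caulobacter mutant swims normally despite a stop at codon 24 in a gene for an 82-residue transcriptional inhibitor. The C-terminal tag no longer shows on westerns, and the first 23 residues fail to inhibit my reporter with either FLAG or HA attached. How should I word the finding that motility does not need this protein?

Calling such an allele null is customary, but neither check tests its actual product. Your western misses the 23-residue peptide, and both tags could inactivate something that short. This can happen, though nobody knows how often.

Assay the untagged allele beside wild type, an empty control and a null making no peptide, including from downstream starts. From normalized signals, calculate (null − mutant)/(null − wild type). Near zero supports loss, while one or thereabouts, or higher, indicates retained activity. Then see whether the null swims. Until then, describe the requirement as unresolved.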